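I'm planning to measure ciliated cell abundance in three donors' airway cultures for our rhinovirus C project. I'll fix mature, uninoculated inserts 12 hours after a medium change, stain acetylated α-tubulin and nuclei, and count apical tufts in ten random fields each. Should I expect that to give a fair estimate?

Counting by a single visible feature can go wrong when an injury makes cells lose that feature while staying in place. Rhinovirus C can do this within 12 hours, dispersing apical tubulin in cells that remain positive for the ciliated-lineage factor FOXJ1. Reports are mixed, so when you reach infected samples, check for it by assigning identity with FOXJ1 and noting cilia separately.

These inserts, though, will never have met the virus, and they are mature, which is where tuft scoring works well. Expect a fair estimate. Image the full depth, divide tufted cells by total nuclei across your ten fields, and report a fraction for each donor.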